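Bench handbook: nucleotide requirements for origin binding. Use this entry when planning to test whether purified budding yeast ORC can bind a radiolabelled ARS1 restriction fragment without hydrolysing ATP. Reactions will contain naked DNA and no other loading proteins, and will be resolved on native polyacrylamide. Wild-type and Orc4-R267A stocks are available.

The R267A stock carries a second defect: it lacks ATP's roughly sevenfold enhancement of gel-shift binding, making hydrolysis seem essential when it is not.

1. Use subsaturating wild type, because saturation hides differences.
2. Omit Cdc6 and Mcm2–7, because ATPγS inhibits them too and could not isolate ORC's contribution.
3. Compare ATP, ATPγS and apyrase-treated, nucleotide-free reactions to separate nucleotide binding from hydrolysis.
4. Quantify the single-ORC band as shifted/(shifted + free), and divide by the nucleotide-free value to obtain stimulation.
5. Adopt wild type with ATPγS as the hydrolysis-suppressed condition, since it binds about as well as with ATP.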